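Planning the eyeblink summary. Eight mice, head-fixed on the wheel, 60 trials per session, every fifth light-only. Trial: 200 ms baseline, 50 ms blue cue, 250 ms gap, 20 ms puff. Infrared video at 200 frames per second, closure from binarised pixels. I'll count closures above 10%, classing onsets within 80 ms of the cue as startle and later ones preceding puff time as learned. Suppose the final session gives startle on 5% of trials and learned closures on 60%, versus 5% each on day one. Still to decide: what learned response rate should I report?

I'll report learned responses on 60% of final-session trials, up from 5% on day one, as the mean and spread across the eight mice. Startle gets its own line, unchanged at 5%.

Could the camera be missing brief startles to the cue? At 200 frames per second, frames are 5 ms apart, giving 16 within the startle window. Even a quick eyelid twitch lasts tens of milliseconds, so it would span several frames. The learned closures begin after 80 ms and before the puff at 300 ms, which separates them from both reflexes. Startles are already excluded by onset, so nothing needs subtracting from the 60%.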